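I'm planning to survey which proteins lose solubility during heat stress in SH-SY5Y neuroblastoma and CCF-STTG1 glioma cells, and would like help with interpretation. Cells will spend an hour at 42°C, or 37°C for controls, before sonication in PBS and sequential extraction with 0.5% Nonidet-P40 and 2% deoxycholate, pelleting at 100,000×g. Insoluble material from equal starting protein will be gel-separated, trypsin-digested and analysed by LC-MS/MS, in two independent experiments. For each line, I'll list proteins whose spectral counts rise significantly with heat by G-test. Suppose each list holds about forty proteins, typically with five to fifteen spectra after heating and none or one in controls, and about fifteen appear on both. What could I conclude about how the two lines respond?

Let's draw the two circles, with fifteen proteins in the overlap and twenty-five on each side. It is tempting to label the sides as specific to each line, but we first need to ask how a protein gets into a circle.

With equal sampling depth, six spectra against one gives a G of about 4.0, just over the uncorrected cutoff of 3.84. Five against one gives about 2.9 and fails. A protein expected to yield five spectra will commonly yield anywhere from three to seven, and variable peptide selection by the instrument adds more scatter. So identical behaviour can easily put it on only one list.

Could that account for much of our difference? Suppose both lines share about a hundred responding proteins, each with a 40% chance of making the list. We would get two lists of forty, with about sixteen in common. That is only an illustration, and proteins with fifteen spectra should repeat much more reliably. But many of our hits sit near the threshold, probably with more just beneath it, so the effect could be large.

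We also have starting abundance to consider. If a protein is threefold scarcer in one line, the same fractional loss of solubility might give three spectra instead of nine. Loading equal total protein doesn't correct that.

We can conclude that heat drives proteins into the insoluble fraction in both lines, with about fifteen shared responders detected. We cannot conclude that the remainder are line-specific, and the true overlap is probably larger. For each apparent exception, we should inspect the other line's raw counts, since four against zero suggests something quite different from twelve against twelve. To establish a difference, we would measure the insoluble share of that protein's total by immunoblot or targeted MS, then directly test whether heat changes that share differently between lines.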